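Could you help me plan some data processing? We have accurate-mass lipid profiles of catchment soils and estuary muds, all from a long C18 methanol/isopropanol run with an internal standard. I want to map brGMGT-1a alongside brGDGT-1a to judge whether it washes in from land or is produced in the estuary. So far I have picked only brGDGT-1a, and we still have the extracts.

Start by examining m/z 1019.994, within 3 ppm, immediately after brGDGT-1a. Your target will probably form a doublet about 0.4 and 0.7 minutes later. Searching earlier, by analogy with bridged isoprenoids, could make a real source look empty. Inspect the remaining trace too, and use MS/MS to reject brGDGT-1b, an isomer that easily loses a whole alkyl chain. These timings reflect one method and may differ for soils, so cross-check a characterised extract in normal and reversed phase. Then map the combined, confirmed peaks relative to your internal standard.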